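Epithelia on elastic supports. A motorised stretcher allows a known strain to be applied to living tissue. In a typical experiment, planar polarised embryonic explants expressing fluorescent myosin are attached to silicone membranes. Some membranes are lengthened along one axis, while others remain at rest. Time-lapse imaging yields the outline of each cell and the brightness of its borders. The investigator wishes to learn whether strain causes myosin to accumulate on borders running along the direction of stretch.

Stretching a sheet turns oblique lines towards the stretch axis. Borders that were bright beforehand therefore become more nearly parallel to it, and a parallel-to-perpendicular intensity ratio can increase without any accumulation. The following procedure separates these effects.

First, match developmental stage, reporter level and imaging, and time all recordings from the start of real or sham stretching. Plot cell elongation and the orientations of cells and borders. Wherever the groups diverge, scores tied to the device axis may be confounded.

Second, describe the mean border intensities of each cell in each frame by

I(θ) = m + a·cos2θ + b·sin2θ,

where θ is the border's angle from the stretch axis.

Third, convert each fit to an amplitude, A = √(a² + b²). The analysis depends on doing this for individual cells. If coefficients are pooled beforehand, cells pointing in different directions cancel, and the better aligned sample again seems more strongly polarised.

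Fourth, compare A and dA/dt between treatments, counting independent explants as replicates, and inspect mean border density alongside them. Dim images inflate A, so establish a baseline for each treatment by permuting intensities among a cell's borders and refitting.

Fifth, calculate δ = ½·atan2(b, a), the enriched borders' departure from the stretch axis. Plot |δ| and the projection A·cos2δ. A treatment effect that emerges only upon projection indicates realignment.

Finally, relate intensity change to length change on borders parallel to the stretch. Strain-induced enrichment predicts that density rises faster than in resting explants. Density that merely keeps pace with the controls suggests that the cells are offsetting dilution.

The evidence on stretch-driven recruitment is limited and not unanimous, which makes this last check worthwhile in every new preparation. State confidence intervals, since a modest response can escape detection.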